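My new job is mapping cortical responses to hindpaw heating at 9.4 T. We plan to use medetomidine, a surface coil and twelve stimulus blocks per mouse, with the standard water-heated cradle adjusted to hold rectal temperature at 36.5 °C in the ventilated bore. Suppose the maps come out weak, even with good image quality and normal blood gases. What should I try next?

I'd be tempted to turn up the thermode, but there is a second heater in this experiment, and its output is set by a sensor some distance from where it touches. Such an arrangement drives the contact as hot as necessary to satisfy the sensor. When a small contact must make up the losses of a whole surface, that can be very hot.

Here the bore air cools most of the mouse, and a strip of belly takes in the replacement heat. Sustained noxious input at one site can inhibit responses at another, so the cradle might be weakening my maps. Nobody should take that as proven for fMRI, but I could end up blaming the sedative or the paw stimulus for something the bed is doing.

Normal rectal temperature on a heated floor is compatible with 44–47 °C underneath and about 35 °C on the back. So my next experiment is to measure the skin–floor interface over the pipes, at mid-trunk and at the front, with the mouse stable in the bore. I'll calibrate the fiber-optic probes in the field and keep the sites separate. If any exceeds about 39 °C, I'll enclose the mouse in air near 36 °C, lower the floor temperature, and repeat the original stimulus.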